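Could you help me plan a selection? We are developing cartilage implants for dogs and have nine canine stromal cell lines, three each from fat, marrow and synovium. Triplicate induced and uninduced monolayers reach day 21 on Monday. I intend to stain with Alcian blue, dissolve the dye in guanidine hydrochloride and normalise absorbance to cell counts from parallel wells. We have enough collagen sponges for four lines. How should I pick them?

Leave the guanidine on the shelf until you have seen where the blue is. Lines that make little cartilage in 3D can stain as strongly as good ones, with the colour held inside their cells. Extraction mixes that dye with dye from deposited matrix. Your cell counts cannot separate them, and your controls cannot correct for cellular staining that develops during induction.

1. Fix the plates, stain at pH 1 and have a colleague code the wells. Photograph preset positions with 10× and 20× objectives, using both brightfield and phase contrast so that you can trace cell borders.
2. Sort the fields into unstained, intracellular, extracellular and mixed. This step matters most. Colour that stops at cell borders and leaves empty gaps is intracellular, whereas matrix bridges the gaps and spreads past the cells. List dense clumps as unresolved unless you see matrix at their margins.
3. Keep lines whose extracellular stain exceeds their own controls across the triplicates. Drop those with only blue cells, even if they are your darkest or fastest growing.
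4. For each remaining line, subtract the fraction of control fields containing matrix from the fraction of induced fields containing it, counting mixed fields as positive. Differences within the triplicate scatter are ties.
5. Lay out the scores by tissue, but don't exclude a matrix producer because of its source. With spare cells, compare COL2A1 and SOX9 against one calibrator shared by all nine lines.
6. Give your sponges to up to three passing lines and one reject. At 28 days, assess safranin O and type II collagen protein, and check for type I collagen and mineralisation.

The reject lets you test the screen, which rests on limited, qualitative evidence from horse cells. It may not transfer fully to dogs, and it has not been shown to rank lines from the same tissue. If all nine show overwhelmingly extracellular staining, your extraction is reasonable after all.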